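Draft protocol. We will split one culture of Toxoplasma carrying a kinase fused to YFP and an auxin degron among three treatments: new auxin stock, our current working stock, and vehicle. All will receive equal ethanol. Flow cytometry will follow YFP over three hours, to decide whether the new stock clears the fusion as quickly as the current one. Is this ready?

Comments. Solvent differences are the usual worry, but ethanol is matched. More noticeable is the large label, since labels can change their carriers' behaviour, much as dyes probably alter how peptides mix within fibres. A fluorescent degron can weaken a kinase until untreated parasites resemble depleted ones, concealing its role in gliding.

That error requires an inference about the kinase's function. This protocol asks only whether two stocks destroy the same fusion equally quickly. The kinase may well be impaired, but that cannot make a dead stock clear it. Proceed with the existing line.

1. Add both stocks at the same final concentration.
2. Sample all treatments at the start and at several intervals, using identical cytometer settings.
3. Express the signals relative to vehicle, and accept the new stock if its decay curve matches the current one.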